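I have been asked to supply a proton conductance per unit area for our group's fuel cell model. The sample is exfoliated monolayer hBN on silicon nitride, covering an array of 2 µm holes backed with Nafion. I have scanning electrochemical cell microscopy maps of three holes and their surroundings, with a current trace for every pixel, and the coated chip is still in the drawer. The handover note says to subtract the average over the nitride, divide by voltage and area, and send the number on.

The subtraction is the part I need to think about, because it assumes that nothing over nitride conducts. A wrinkle leaves a cavity under the monolayer. If that cavity reaches a hole, protons can cross the hBN and run along it to the Nafion, probably through trapped water. Averaging those pixels into my blank would subtract real transport from every reading, and the weakest areas would suffer most.

So I need the chip as well as the files.

1. I will confirm that the mapped regions are one layer thick.
2. I will record AFM height and adhesion on the coated sample, since coating creates wrinkles. I am looking for ridges a few nanometres high and tens wide. The images must include neighbouring holes, because a ridge could be fed from outside my maps.
3. I will average only the settled end of each trace, and check from the current between the probe's barrels that bright and dark pixels wetted alike.
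4. I will overlay current on height and follow each active line, expecting it to look as wide as the meniscus. If it tracks a ridge to a hole, I will label it probable channel transport. Otherwise I will look for leakage or damage.
5. I will take my blank from flat supported crystal, clear of ridges and rims. It should be near the noise floor, around 10 fA.
6. I will histogram log current separately for flat support, supported wrinkles, and the wrinkles, rims and featureless areas over holes.
7. I will check that bare Nafion gives far more current and thick hBN gives none.

Then, for each class over the holes, I can calculate (mean current − blank)/(driving voltage × meniscus area) and weight by area. Supported wrinkles get their own row. Evidence for that pathway is thin and its range is unknown, so I cannot guess a correction. The overlay will show whether this chip needs one.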